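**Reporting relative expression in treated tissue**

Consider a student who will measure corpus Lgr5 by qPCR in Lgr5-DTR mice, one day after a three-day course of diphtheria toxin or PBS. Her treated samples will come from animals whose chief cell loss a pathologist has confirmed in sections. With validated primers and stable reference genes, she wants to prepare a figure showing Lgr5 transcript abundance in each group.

Standard relative quantification is appropriate. Difficulty arises when Lgr5 is used to decide whether ablation occurred, since the message can persist after chief cells die, with results varying between laboratories. Here the sections already answer that question, and qPCR is being asked only to measure RNA.

The student should normalize each Lgr5 Ct to the reference genes, subtract the mean ΔCt of the PBS group, and calculate 2^(−ΔΔCt). She should then plot one point per mouse and report the outcome, whether reduced or unchanged, as relative Lgr5 expression in the corpus.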